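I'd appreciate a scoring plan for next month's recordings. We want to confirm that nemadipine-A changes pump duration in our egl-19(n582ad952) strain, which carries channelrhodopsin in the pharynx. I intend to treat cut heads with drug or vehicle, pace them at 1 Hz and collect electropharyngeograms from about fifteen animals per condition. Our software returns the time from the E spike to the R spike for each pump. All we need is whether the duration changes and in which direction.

Use the E-to-R values your software gives you.

That interval can mislead in paced wild-type worms, where nemadipine-A lengthens contractions on video but briefly treated cut heads can show no change. Results differ between labs, so anyone doing that experiment should check their traces against the later r spike or film the grinder. You, however, are using egl-19(n582ad952). In this mutant the drug shortens pumps, and E-to-R agrees with video about that. Whatever explains the wild-type mismatch, the ordinary measurement answers your question.

First, prepare drug and vehicle heads in alternation, with the same solvent concentration and exposure time, so that drift over the day affects both groups alike.

Second, pace each head at 1 Hz with blue pulses of either 10 or 35 ms, using one pulse length throughout. Discard the first five pumps of each recording.

Third, code the files so that you cannot tell the treatments apart. Run the software with the same settings on all of them, and look over its marks to confirm that they sit on E, the start of contraction, and R, the repolarization of the corpus.

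Fourth, subtract the time of E from the time of R for each pump, then average within each head. Your sample size is the number of animals, because pumps from one head are not independent.

Fifth, compare the groups with a two-sided test, and give the difference in milliseconds with its confidence interval. Keep the claim to duration, since cut-head recordings of this mutant can miss failures to follow the light that appear in intact worms.

You don't need to mark r or add video for this purpose. Expect a shorter interval with the drug, and if it is clearly shorter, report that nemadipine-A shortens pumps in your strain.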